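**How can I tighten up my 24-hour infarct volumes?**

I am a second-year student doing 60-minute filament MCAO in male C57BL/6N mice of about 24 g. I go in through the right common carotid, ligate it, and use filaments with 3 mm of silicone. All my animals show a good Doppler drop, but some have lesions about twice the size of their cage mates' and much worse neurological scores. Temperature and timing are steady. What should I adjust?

Most people would try a thicker filament or a stricter Doppler cutoff. Neither fixes the likely cause, which is your carotid ligature. Around half of these mice have a posterior cerebral artery without a basilar connection, so it needs the carotid. Take that flow away and the hippocampus and thalamus can join the infarct, giving the doubling you describe. A probe over the MCA territory won't tell you this has happened.

Switch to external carotid entry and leave the common carotid alone. Swap your filaments for 0.23 mm ones with 1.5 mm of silicone, as longer tips can shut off the posterior artery themselves. You must also tie the pterygopalatine artery temporarily, or too much collateral blood gets through.

1. Sling the hyoid tip at the stylohyoid attachment and pull it lightly rostrally.
2. Tie off and sever the occipital artery. Pull the posterior digastric belly laterally to find the pterygopalatine artery without catching nerves.
3. Double-tie the distal external carotid and snip between the knots.
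4. Add a quick-release knot to the pterygopalatine artery.
5. Thread the filament into the stump, controlling bleeding by tension on the stump sutures.
6. Advance to the sudden flow drop and fasten it at the stump. Don't clip or tie the common or internal carotid.
7. Wait 60 minutes, pull the filament, tie the stump shut, and loosen the pterygopalatine knot.

You want to lose more than 80% of baseline flow. Anything less means checking your placement and that knot. Correct for swelling with 100 × (opposite hemisphere volume − surviving volume on the stroke side) / opposite hemisphere volume.

People's results with this are mixed, so compare posterior slices from your old and new animals, blinded if possible. If the hippocampus or thalamus is still infarcted, look again at tip length and whether the carotid really stayed open.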